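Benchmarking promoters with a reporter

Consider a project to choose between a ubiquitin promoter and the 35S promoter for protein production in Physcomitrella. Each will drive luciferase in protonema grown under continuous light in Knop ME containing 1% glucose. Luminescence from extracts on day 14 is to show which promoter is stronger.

A ranking obtained on glucose might apply only on glucose. With the actin5 promoter, at least one moss line yields over tenfold less measurable protein per gram after a fortnight on this sugar, and grows no detectably better. Whether ubiquitin or 35S constructs suffer likewise is an open question.

To find out, seed six equally illuminated flasks per construct from one culture, adding glucose to three. Compare total luciferase activity on day 14, and accept glucose only for a gain that persists another passage. Otherwise, rank the promoters in sugar-free Knop ME.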